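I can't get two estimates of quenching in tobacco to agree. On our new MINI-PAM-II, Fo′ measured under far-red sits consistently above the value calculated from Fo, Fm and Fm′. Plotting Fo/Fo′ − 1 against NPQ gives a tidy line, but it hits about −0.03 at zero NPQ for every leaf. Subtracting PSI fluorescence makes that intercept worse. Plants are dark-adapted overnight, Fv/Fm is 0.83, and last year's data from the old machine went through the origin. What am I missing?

My best bet is the new machine's far-red source, which can slightly raise the measuring light intensity on a MINI-PAM-II. Your intercept means Fo′ is about 3% above Fo when there is no quenching. A constant PSI contribution can put measured Fo′ above calculated as NPQ rises, but that gap vanishes at zero NPQ. Subtracting it only magnifies an existing mismatch, as you found.

The quickest test is to toggle far-red on the fluorescence standard at your usual settings. Repeat on a dark-adapted leaf, before any saturating pulse. These are the causes I'd consider, in order:

1. The far-red is shifting the instrument's signal. The standard will rise by roughly 3%. Redo the zero and check a non-fluorescent blank for an additive offset, then divide every reading taken under far-red by the standard's on/off ratio. If the standard drifts after a light curve instead, send Walz the traces.

2. The far-red is weakly exciting PSII. The leaf signal will rise while the standard stays flat. Step the intensity down and use the setting that gives the lowest Fo′ after actinic light.

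3. The measuring light is closing centres. If far-red alone does nothing, switch from low to high measuring frequency on the dark leaf. If the signal rises, check that the frequency drops back during Fo′, or lower the intensity and retake Fo and Fm.

4. Reoxidation is incomplete when Fo′ is read. The dark test will look fine, but the trace after actinic light will still be falling when far-red ends. Compare 5, 10 and 15 seconds and use the shortest that levels off, since NPQ relaxes while you wait.

After adjusting, rerun a few leaves with extra low-light steps to anchor the intercept, and only then subtract PSI. Your slope times Fm/Fo then estimates the ratio of open-centre to closed-centre NPQ. It should match the slope of Fm/F′ − 1 against NPQ, taking F′ just before each pulse with centres reopened, which leaves almost no time for relaxation between readings. Open centres may have less NPQ, so measured Fo′ can still sit above calculated.

If the intercept won't go away, use calculated Fo′ for both years' qP and qL and say so. Don't use it for this plot, though, because it assumes equal NPQ in both states and passes through the origin by construction. Your usual NPQ and ΦPSII don't depend on Fo′.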